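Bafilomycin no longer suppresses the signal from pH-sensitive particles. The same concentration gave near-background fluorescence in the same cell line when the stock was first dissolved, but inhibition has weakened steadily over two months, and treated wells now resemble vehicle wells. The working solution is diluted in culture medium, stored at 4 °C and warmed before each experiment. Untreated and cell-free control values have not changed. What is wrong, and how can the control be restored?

The bafilomycin has most likely lost activity through storage in medium and repeated warming. The gradual decline with unchanged controls fits this well.

1. Discard the working solution and dilute from the DMSO stock immediately before each experiment.
2. Compare fresh dilutions of the existing stock and a new vial at your usual concentration, typically 100 nM. If both work, only the working solution failed. If only the new vial works, replace the stock too.
3. Store the stock in dry DMSO as single-use aliquots at −20 °C, protected from light.
4. Pretreat for 30 to 60 minutes and keep the drug present through acquisition.

Include 20 mM ammonium chloride in that comparison. It should dim the particles within minutes and can serve as your control meanwhile.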